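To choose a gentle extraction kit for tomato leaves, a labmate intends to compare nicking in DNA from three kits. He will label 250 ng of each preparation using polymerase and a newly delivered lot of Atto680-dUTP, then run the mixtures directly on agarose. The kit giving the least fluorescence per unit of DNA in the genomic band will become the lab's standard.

The plan needs one more lane, containing DNA and the usual dye with no polymerase, loaded unpurified beside the dimmest sample. Some Atto680-dUTP lots carry fluorescent impurities that run close to genomic DNA, so even intact DNA could look nicked. That knowledge comes from limited work on 1% agarose-TBE, and this lane tests his own lot and gel.

If its signal is negligible by comparison, he can load directly. Otherwise, he should pass every stopped reaction through a P30 spin column, control included, and rank the kits only once that control is clean.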